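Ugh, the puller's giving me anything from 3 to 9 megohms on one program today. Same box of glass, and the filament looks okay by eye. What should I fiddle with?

My first bet is drafts or inconsistent glass seating, so leave the program alone for now.

1. Close the cover, block any air conditioning draft, and let the puller warm up for 15 minutes.
2. Check that the glass sits in its groove, clamps without slipping, and runs centrally through the filament. Both carriages should slide freely.
3. Replace spent desiccant, if your model uses it, since humidity changes cooling.
4. Run three ramp tests on fresh glass. If they agree, reset your heat accordingly. If they scatter, check the filament screws with the power off, then replace the filament, which can age invisibly.

Pull five capillaries a couple of minutes apart and compare tips under the microscope. If matching tips give different resistances, check for bubbles, refilter your internal, and rechloride the wire.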